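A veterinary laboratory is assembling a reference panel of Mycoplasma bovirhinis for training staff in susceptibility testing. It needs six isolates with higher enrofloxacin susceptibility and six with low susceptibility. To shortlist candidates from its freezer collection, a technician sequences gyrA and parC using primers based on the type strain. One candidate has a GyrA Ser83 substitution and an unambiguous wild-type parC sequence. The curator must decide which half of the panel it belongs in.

**1. How does a read like this arise, and what does it establish?**

A sequencing read reports only the gene that the primers amplified. Many M. bovirhinis isolates, including most surveyed in Japan, also carry parC′, whose protein is about 76% identical to ParC. Type-strain primers can pass over it while amplifying parC normally. Since roughly half of the mutants may be altered only in ParC′, this read cannot place the candidate. Its GyrA change helps little, because such changes are common in both groups.

**2. What should the technician do before shortlisting anything?**

First, search field-isolate genomes with ParC using tblastn and genetic code 4, retaining divergent hits and separating out GyrA. If parC′ does not appear, sequence the genome of an isolate with a high minimum inhibitory concentration (MIC) but wild-type or unamplifiable parC.

Next, design three primer pairs giving 450–550 bp products that cover GyrA codons 70–90 and codons 67–87 of each ParC homolog, in E. coli numbering. Anchor the 3′ ends at flanking differences between homologs, and confirm specificity by sequencing products from an isolate with both.

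Finally, run all three reactions on every candidate and sequence the products. Use cloned cultures, because mixtures can combine different strains' mutations and parC′ primers can amplify M. verecundum. One missing homolog is plausible with working controls, but failure of both invalidates the test.

**3. How should the curator assign the candidate?**

With its GyrA Ser83 change, a Ser80 substitution in either homolog predicts low susceptibility. Higher susceptibility is predicted only if every homolog present is wild type. Other combinations need an MIC.

The curator should also confirm the chosen panel by MIC, including parC′-only mutants and isolates predicted susceptible, and investigate unexpectedly high values for a missed copy. The groups overlap slightly, parC′ has not been functionally tested, and clinical breakpoints are not established.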